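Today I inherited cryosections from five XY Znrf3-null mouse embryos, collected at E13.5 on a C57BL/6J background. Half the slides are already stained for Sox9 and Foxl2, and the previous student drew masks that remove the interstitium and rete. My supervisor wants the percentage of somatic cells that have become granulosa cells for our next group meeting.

Those masks won't prevent an overcount. This mutant has many extra supporting-like cells that switch on Foxl2, and they seem to stretch into the poles. I'll stain the remaining slides for Pax8, Foxl2 and Sox9, with Nr5a1 for my denominator. Faint Pax8 matters most, since Foxl2-rich supporting-like cells express little, so negative-control background sets my cutoff. I'll present the percentage with and without the Pax8-positive cells. Both numbers stay provisional until we have single-cell transcriptomes, because this scheme is unvalidated and no known marker reliably tells the two types apart.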